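A neutrophil offered a bead by micropipette swallows it readily, whether the coating is antibody or complement. Shaken in suspension, these white blood cells leave many complement-coated beads stuck outside. The pipette flatters the weaker coating, possibly because contact is so firm and prolonged.

My other reading was on a kinase that keeps defence proteins off the vacuoles where parasites live. After routine strong interferon treatment it seems to do nothing, possibly because it is swamped with target. Its effect emerges near the threshold dose. Both assays push so hard that unlike things score alike.

Now for my own scheduling.

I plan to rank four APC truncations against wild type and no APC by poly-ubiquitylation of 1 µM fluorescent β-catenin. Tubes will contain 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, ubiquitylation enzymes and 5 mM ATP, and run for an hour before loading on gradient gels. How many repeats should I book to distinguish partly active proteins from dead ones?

Before counting repeats, I notice that I am pushing hard too, and a process driven towards its limit has little room to show a helper's contribution. Concentrated kinase is my pipette, or my interferon, and AXIN1 will get much of the substrate modified without APC. If that is half, wild type can give twofold at most. My error would be to call partly active truncations dead, and repeats won't widen that range.

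The known fix is partial GSK3 inhibition, which hurts the no-APC reaction most and stretches stimulation to about sixfold. I'll book a pilot of 0 to 20 µM CHIR-99021, with and without wild type, then three independent experiments. Every comparison tube gets the same dose, probably 5 µM, and stops at about 30 minutes.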